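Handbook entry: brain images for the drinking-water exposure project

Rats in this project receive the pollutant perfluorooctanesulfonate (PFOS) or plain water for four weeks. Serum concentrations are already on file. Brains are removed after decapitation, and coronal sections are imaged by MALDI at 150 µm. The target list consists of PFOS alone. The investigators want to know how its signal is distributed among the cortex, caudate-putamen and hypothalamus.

Use ordinary snap-freezing for this project. Fresh brains need heat stabilization at 95 °C when the targets are labile neuropeptides, such as dynorphins or nociceptin, because peptidases survive freezing and can continue cutting during section preparation. Here the sole analyte is PFOS, which is not a peptide and is not broken down by tissue enzymes. Heating would protect nothing and would add some flattening, drying and voids.

1. Chill the isopentane and label the containers before starting. A prepared bench keeps handling consistent between animals.
2. Remove the brain promptly and freeze it whole. Rapid freezing maintains its shape and limits ice damage and diffusion.
3. Store it sealed in polypropylene at −80 °C. Sealing prevents drying, and avoiding fluoropolymer labware reduces the risk of fluorinated background signals.
4. Let the brain equilibrate in the cryostat, then cut matched levels at one thickness. Overly cold tissue cracks, and uneven thickness changes the signal.
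5. Thaw-mount the sections on conductive slides and dry them promptly. Enzymes may become active during this brief warming, but they cannot consume the target.
6. Place exposed and control sections on each slide, and omit solvent washes. Controls reveal interfering peaks, while washing could remove or move the compound.
7. Spray on isotope-labeled PFOS and the validated matrix in light, even passes. The standard tracks local ion suppression, and light passes limit spreading.
8. Acquire in negative-ion mode, because PFOS readily forms an anion. Divide its intensity by that of the standard at each pixel.
9. Outline the regions on an optical scan and average the normalized values for each rat. The animal is the unit of replication.

No peptide fragment check is needed. Read a blank region in the usual way, as being below the detection limit for that tissue.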